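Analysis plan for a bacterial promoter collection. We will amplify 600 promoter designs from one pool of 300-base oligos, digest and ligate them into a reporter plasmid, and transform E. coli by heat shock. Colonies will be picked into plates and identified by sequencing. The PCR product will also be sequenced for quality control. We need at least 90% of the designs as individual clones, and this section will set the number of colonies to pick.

We will base that number on the plated transformants. Cloning skews even balanced, equal-length pools, so PCR-product forecasts are best cases that overstate recovery by about ten percentage points to nearly half the pool. Saving sister plates, we will scrape far more colonies than we intend to pick, sequence their plasmids, and simulate picking from those frequencies, counting unseen designs as missing and discounting faulty or mixed clones. Extra picks recover few severely depleted designs. We will therefore pick the number forecast to give 90%, and reclone and recheck if only the PCR-product forecast gets there.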